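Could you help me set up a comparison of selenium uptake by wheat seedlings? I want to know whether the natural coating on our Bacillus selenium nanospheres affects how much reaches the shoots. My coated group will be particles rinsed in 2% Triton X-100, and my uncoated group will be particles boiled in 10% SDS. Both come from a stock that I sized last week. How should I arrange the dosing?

Characterize both preparations first, or clumping could masquerade as a coating effect. Triton spares more of the lipid-rich cap but can aggregate particles more. SDS-boiled particles are not bare, and their size may hold or grow as cap leaves, an unexplained inconsistency even within strains. Reports vary by lab, so check yours.

Make untreated particles your coated reference. For every group, quantify bound lipid, protein and carbohydrate, then independently examine aggregation by light scattering and electron microscopy. Dose equal selenium, and attribute uptake differences to coating only if aggregation is comparable.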